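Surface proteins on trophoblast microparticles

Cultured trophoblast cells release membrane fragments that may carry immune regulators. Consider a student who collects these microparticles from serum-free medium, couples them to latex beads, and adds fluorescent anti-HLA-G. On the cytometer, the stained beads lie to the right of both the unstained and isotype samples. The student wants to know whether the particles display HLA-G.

Calling this positive could mistake sticking for recognition, because antibodies can outstain isotypes on particles lacking their target. Prepare particles identically from confirmed HLA-G-negative cells and stain equal amounts with the same conjugate and concentration. Subtract their fluorescence from the trophoblast value. Claim detection only when the remainder consistently exceeds variation among negative preparations.

Also test the antibody on blocked, particle-free beads, since laboratories disagree about whether blocking suffices. If background persists, try staining and washing particles before coupling. Either order requires the negative particles.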